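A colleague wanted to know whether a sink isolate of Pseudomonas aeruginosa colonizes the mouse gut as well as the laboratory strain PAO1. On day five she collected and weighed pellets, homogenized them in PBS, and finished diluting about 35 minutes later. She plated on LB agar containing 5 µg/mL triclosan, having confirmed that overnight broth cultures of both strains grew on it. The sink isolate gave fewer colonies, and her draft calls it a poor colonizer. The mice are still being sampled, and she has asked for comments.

The conclusion needs a recount on different agar. Roughly half an hour in PBS can make this normally resistant species plate poorly on LB-triclosan without killing it. The effect differs among strains, and in feces it can range from nothing to more than tenfold. Two equally good colonizers could therefore look quite different. Her broth control could not detect this because those cells never sat in PBS.

I recommend the following steps.

1. Collect fresh pellets, weigh them, and homogenize each in 1 mL of PBS.
2. Make serial dilutions of 20 µL into 180 µL.
3. Spread several dilutions on Vogel–Bonner minimal (VBM) agar with no triclosan. This is the essential change, since VBM selects metabolically and still recovers cells after PBS. Plating the same tubes on the old agar will show whether it undercounts either strain.
4. Check for a roughly tenfold decline between dilutions. A lawn next to a nearly bare plate is a warning, because the loss on triclosan appears to depend on density.
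5. Report CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × sample grams).
6. Include pellets from uninoculated mice to verify that resident organisms are suppressed.
7. Take three independent cultures of each strain through both PBS and LB for 35 minutes at her working temperature. Plate on plain LB and both selective agars, divide selective by plain counts, and accept a combination only if the ratio is near one.

She could instead keep triclosan and use LB broth at every handling step, working fast with cool samples, but that option still needs validation in feces. She should not multiply the day-five counts by a correction factor.

Evidence for this artifact in mice is limited, and her isolate may truly colonize poorly. If the gap persists on validated VBM plates, she has grounds to say so.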